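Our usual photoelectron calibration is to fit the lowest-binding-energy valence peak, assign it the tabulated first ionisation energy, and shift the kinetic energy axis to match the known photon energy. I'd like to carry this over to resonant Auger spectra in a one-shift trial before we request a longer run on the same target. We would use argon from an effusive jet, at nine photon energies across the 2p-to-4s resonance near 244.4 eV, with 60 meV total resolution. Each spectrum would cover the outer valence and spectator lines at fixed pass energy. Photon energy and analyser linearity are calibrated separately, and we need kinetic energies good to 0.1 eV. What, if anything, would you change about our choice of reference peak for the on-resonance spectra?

The calibration requires the reference peak to retain a known binding energy on resonance. In argon that peak is the 3p3/2 line at 15.76 eV, which should appear near 228.6 eV kinetic energy.

The first concern is what the core-excited atom becomes. Participator decay reaches the same 3p hole states as direct ionisation, so it can change their intensities, but energy conservation fixes their positions. Spectator decay leaves excited ions with binding energies above roughly 32 eV, far from the reference. Post-collision interaction should not shift the reference either, because that channel releases no slow electron.

Changing intensities could move the centroid of an unresolved doublet. Here, however, the 3p components are about 0.18 eV apart, three times the resolution, so the lower one can be fitted in its own right. The resonance can also weight one side of the photon bandwidth, but with a bandwidth of at most 60 meV and a natural width near 120 meV, the displacement should be around 10 meV or less.

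Could another feature be mistaken for the reference? Clusters would add intensity at lower binding energy, but an effusive jet lacks the cooling to form them appreciably. Any second-order light would eject 2p electrons at about 238 to 240 eV. These would lie roughly 10 eV from the reference and move at twice the rate across the nine photon energies, making confusion implausible.

On the way to the detector, contact and local potentials shift reference and spectator electrons essentially alike, and recording both in each spectrum corrects that offset. Recoil is only about 3 meV. Fixed pass energy and the separate linearity and photon calibrations support transferring the correction to the spectator lines.

None of these effects threatens the 0.1 eV requirement. I recommend keeping the 3p3/2 reference at 15.76 eV and running the trial as proposed.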